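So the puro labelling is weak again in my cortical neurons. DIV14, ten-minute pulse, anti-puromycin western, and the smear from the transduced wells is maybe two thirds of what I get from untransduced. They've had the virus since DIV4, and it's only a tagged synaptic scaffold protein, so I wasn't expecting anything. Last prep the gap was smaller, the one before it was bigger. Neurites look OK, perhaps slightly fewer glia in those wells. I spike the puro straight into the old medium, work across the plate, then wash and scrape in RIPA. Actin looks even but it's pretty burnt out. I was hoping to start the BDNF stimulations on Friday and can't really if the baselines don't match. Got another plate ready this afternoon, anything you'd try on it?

I'd use today's plate to rule out pulse timing and loading, my first suspects given how the gap varies. Working across the plate can turn ten minutes into seven or thirteen, and saturated actin could easily hide a third less protein, especially with fewer glia.

Alternate transduced and untransduced wells, at least three each, and stagger additions and stops so each gets exactly ten minutes. Make one warm puromycin mix in pooled conditioned medium at your usual concentration (5 to 10 µg/ml is typical) and swap in equal volumes, which removes differences from evaporation and mixing. Stop with ice-cold PBS containing 100 µg/ml cycloheximide, and include a no-puro well. Load equal protein by BCA and normalise an unsaturated smear to a total protein stain. You can also check any Ponceau images from the old blots now.

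If the gap survives, the next suspect is the glia, which contribute plenty of signal. Fix a pulsed well or coverslip per condition and stain for puromycin, MAP2 and your tag. Equal neuronal labelling would mean the difference is culture composition, and imaging would be your better readout.

If the neurons themselves are dimmer, suspect viral load or scaffold overexpression, either of which can vary between preps while neurites look fine. Next prep, try half and a quarter of the dose alongside a matched tag-only virus. A drop with both viruses points to transduction, while a scaffold-only drop calls for a weaker promoter or later infection.

Friday can still go ahead. Give each group its own vehicle control, compare BDNF fold changes and report the baselines alongside, treating it as a pilot if the neuronal deficit proves real.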